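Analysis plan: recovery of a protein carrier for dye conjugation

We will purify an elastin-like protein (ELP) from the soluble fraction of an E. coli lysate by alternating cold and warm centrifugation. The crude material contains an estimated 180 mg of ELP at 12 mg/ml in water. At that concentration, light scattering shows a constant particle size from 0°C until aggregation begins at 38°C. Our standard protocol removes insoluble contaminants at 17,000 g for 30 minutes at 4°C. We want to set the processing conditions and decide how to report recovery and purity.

We will use the standard 30-minute cold spin and expect nearly all the ELP to remain in the supernatant.

Spin duration affects recovery when a hydrophobic ELP is already starting to aggregate at the centrifuge temperature. Most of such a protein can stay in the supernatant, but more is lost the longer it spins, so runs of about 2 minutes are preferable. Our protein begins aggregating at 38°C, measured in the working solvent at the working concentration. That leaves a margin of 34°C, far more than a refrigerated sample should warm. A shorter run would save little ELP and might leave more debris, so no comparison of spin times is planned.

The work will proceed as follows.

1. We will chill the crude solution, record its volume and retain an input sample.
2. We will centrifuge at 17,000 g for 30 minutes at 4°C, collect the supernatant and resuspend the pellet in a known volume. We will keep a sample of each.
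3. We will warm the supernatant until it is beyond its transition and turbidity has leveled off, then spin for 20 minutes at that temperature in a suitably rated centrifuge.
4. We will redissolve the warm pellet in cold water and record the final volume.
5. We will run all samples on a gel within the linear range of the stain, correcting each ELP band for dilution, loading and fraction volume.

Cold-spin loss will be reported as pellet ELP divided by the sum of pellet and supernatant ELP. Overall recovery will be final ELP divided by input ELP. Purity will be estimated from the ELP band's share of the final lane, with A260/A280 as a check for nucleic acid.

For planning, we will assume that close to 180 mg enters the warm step, less ordinary handling losses.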